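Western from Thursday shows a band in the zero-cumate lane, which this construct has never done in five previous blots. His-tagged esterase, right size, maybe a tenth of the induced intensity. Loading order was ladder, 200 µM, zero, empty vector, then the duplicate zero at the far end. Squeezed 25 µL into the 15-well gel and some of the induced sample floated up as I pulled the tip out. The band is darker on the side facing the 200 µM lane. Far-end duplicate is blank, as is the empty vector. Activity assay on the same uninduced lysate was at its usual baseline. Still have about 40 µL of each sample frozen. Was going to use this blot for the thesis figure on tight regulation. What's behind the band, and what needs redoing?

It's almost certainly spillover from the 200 µM lane. You saw sample float out, the band is darker on that side, and the blank duplicate and baseline activity both argue against real leak.

Only the blot needs redoing, using your frozen samples:

1. Warm and spin them, then load 10 to 15 µL slowly with gel-loading tips into rinsed wells. If they still float, bring the glycerol to about 10%.
2. Run ladder, empty vector, both zeros, a lane of sample buffer, then 200 µM.
3. Include a total-protein stain and a long exposure to support the claim of tight regulation.

Use the new blot for the thesis. If the band persists in that one zero sample, suspect a contaminated tube and prepare it again from the lysate.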